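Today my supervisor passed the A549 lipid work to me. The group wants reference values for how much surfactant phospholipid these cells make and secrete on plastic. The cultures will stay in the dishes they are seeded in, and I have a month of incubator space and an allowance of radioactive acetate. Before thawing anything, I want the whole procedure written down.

The harvest date is my biggest decision. Having a month makes it tempting to let the cells differentiate, but in DMEM their secretion per unit protein tops out near day 7. Their ability to make phosphatidylglycerol ebbs until almost none remains at day 25. Stalled growth, fat stores and returning SP-A would falsely reassure me while respiration fell and roughly a third of the cells were dead or dying. Crowding is the likely reason, and neither feeding nor Ham's F-12 can be counted on to rescue synthesis.

1. I will seed 200,000 cells per 90 mm dish, using low-glucose DMEM plus 10% serum, and renew it at intervals of two to four days.
2. My main dishes will go into serum-free medium with carbon-14 acetate at 0.5 µCi/mL on day 5. I will take both medium and cells on day 7. For phosphatidylglycerol, I will add a set labelled for the 48 hours ending on day 4.
3. At each harvest, I will test an unlabelled sister well with annexin V and propidium iodide, so that I do not mistake shed membranes for surfactant.
4. I will extract lipid from the medium, count it, and measure cell protein. My secretion value will be (lipid counts per mL × mL of medium) ÷ mg of protein. I will also see whether dividing by cell number gives the same trend.
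5. I will run the cell lipids on thin-layer plates and keep absolute incorporation beside the percentages. A growing phosphatidylcholine fraction could hide a shrinking total.
6. Support for day 7 specifically is thin, so I will include a day 10 harvest once. I will recheck all three days if I change the medium or seed more densely, which would probably shorten the useful period.

My report will state that these values describe two days of turnover per unit biomass in submerged monolayers. They will not settle whether lamellar bodies form later, or how primary cells and three-dimensional cultures behave.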